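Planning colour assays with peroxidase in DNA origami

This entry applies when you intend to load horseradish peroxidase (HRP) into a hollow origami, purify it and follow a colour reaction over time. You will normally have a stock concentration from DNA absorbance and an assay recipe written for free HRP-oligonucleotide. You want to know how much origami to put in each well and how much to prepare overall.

1. Leave quantities open until you have piloted your construct. Copying the free enzyme's molarity can give several times too little activity or too much, and experience differs from lab to lab.
2. Dilute loaded origami to span about 0.1–40 times the conjugate concentration, including an equimolar point. This covers either outcome.
3. For the reference, combine free conjugate with origami that has no capture strands, so both samples contain DNA.
4. Carry origami without capture strands through loading and purification. Appreciable activity here reveals leftover enzyme, in which case repurify your samples first.
5. Read everything on one plate with your intended substrate and matching pH, salts and solvent, since the gap depends on assay conditions.
6. Subtract blanks and use initial slopes within the proportional range. Calculate r = (origami slope/origami concentration)/(reference slope/conjugate concentration). This accounts for loading and enzyme speed together.
7. Divide the reference concentration by r to get your working concentration, and confirm the colour at your planned reading time.
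8. Multiply by the total assay volume, add allowances for repeats and purification losses, and prepare that quantity.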